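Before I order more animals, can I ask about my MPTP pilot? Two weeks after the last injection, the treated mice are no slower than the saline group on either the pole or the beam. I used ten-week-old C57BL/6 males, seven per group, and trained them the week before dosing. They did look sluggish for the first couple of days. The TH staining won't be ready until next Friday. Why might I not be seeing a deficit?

Most likely your mice have a partial lesion and have compensated for it. Young C57BL/6 mice often perform normally two weeks after MPTP despite substantial dopamine loss. The early sluggishness can reflect acute systemic toxicity, so it doesn't confirm a lesion. I'd hold the order until the TH is back.

These are the possibilities, likeliest first.

- The lesion is real but too mild to show. Clear deficits generally need roughly 70 to 80% striatal dopamine loss, and terminals recover in young mice. Next time, add a test at about day 7, or consider older mice, which are more susceptible but also die more often.
- Your measures are too blunt. Crossing time can stay normal while stepping errors increase. Score any videos blind for slips and for time to turn on the pole. Mark each beam trial as walk, crawl or fail too, since impaired mice can sometimes crawl as fast as others walk. This varies between models, so if yours crawl, compare crawled and walked times. If you still have live mice, try a tapered beam covered with mesh and count errors per step.
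- The lesion was weak or failed. Check the regimen, the substrain and whether you calculated the dose as free base, since 20 mg/kg requires about 23.4 mg/kg of the hydrochloride. A usual acute regimen is four intraperitoneal injections of 18 to 20 mg/kg free base, two hours apart, freshly prepared. The five-day subacute regimen often gives little motor deficit.

Seven per group will also detect only very large effects, so look at the individual values for a trend.

Striatal TH is the quickest way to separate these, so make sure Friday's run includes striatum as well as nigra. If the loss is under about 30% or very variable, fix the dosing in a small pilot. If it is around half or more, the toxin worked, and I'd use the more sensitive tests with 12 to 15 per group, plus a margin for deaths.

If your project depends on a lasting motor deficit, unilateral 6-OHDA with cylinder and rotation tests is more dependable. For neuroprotection, MPTP with histology and striatal dopamine as endpoints remains reasonable.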